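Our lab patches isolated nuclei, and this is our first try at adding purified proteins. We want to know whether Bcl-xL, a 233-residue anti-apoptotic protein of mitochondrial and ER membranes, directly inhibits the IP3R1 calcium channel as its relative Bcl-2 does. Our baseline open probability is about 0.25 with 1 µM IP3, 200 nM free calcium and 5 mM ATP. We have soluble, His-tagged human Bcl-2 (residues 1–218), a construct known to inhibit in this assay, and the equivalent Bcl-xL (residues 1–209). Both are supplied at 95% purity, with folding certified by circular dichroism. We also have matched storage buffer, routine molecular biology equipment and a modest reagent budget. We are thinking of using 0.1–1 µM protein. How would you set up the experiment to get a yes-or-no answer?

Start with where the protein has to go. In an on-nucleus patch, the channel's cytoplasmic face points into the pipette, and the seal that isolates your current also excludes anything added to the bath. Unless you can excise cytoplasmic-side-out patches, you must put protein in the pipette and compare separate patches.

That also brings storage buffer to the channel, which your matched buffer covers. Could the protein deplete a ligand? At 1 µM it cannot bind much of 5 mM ATP, or shift calcium if you use the usual chelator. Bcl-xL can form pores, as I know from its biology, but these are favoured by acidic conditions and should be distinguishable from the large IP3R openings.

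The preparation also brings a tag and 5% unidentified material, which neither buffer nor circular dichroism controls for. Bcl-2 may share those contaminants, so inhibition by both proteins would leave some risk of a false yes.

Then there is the truncation. Ending Bcl-xL at residue 209 makes it soluble by removing its membrane anchor, which normally concentrates it beside the channel and might itself make contact. Bcl-2 works without its anchor, but a relative with weaker binding could depend on one. Your positive control could therefore work perfectly while well-folded Bcl-xL gives a false no. I think this is the greater threat to a decisive answer.

I would therefore make full-length Bcl-xL (1–233) the deciding reagent, expressing it yourselves if necessary. It is harder to keep soluble, so its vehicle must match any residual detergent. Interleave it at 1 µM with Bcl-xL 1–209, Bcl-2 and vehicle, all in the pipette, aiming for about ten patches each across several nuclear preparations. Include a mock purification from empty-vector cells to cover carried-over material. Your baseline of 0.25 leaves room to see either inhibition or activation.

If either Bcl-xL lowers open probability and the mock does not, call it yes and titrate down. Call it no, under these conditions, only if full-length protein also fails while Bcl-2 inhibits.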